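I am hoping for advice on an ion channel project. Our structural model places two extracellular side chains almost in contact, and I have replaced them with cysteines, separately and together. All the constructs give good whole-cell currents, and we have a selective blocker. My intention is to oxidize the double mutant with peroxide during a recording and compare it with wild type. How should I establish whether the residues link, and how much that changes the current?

Try a brief, dilute copper pulse alongside peroxide, and put wild type, both single mutants and the double mutant through every treatment. Peroxide can strongly inhibit a channel through a lone engineered cysteine, possibly by oxidizing it to a form DTT cannot reduce. Wild type lacks that cysteine, so your comparison would credit this loss to the link. Copper can join the pair while sparing the controls.

1. Apply 10 mM DTT alone for two to five minutes. A response confined to the double mutant suggests existing bonds, which you should reduce, then wash, before oxidizing.
2. On fresh cells, perfuse 1 µM copper sulfate for about 40 seconds. Begin with wild type, since copper inhibits some channels directly.
3. Wash, then give 10 mM DTT for one minute. A link should cause a change specific to the double mutant that outlasts washing and reverses with DTT.
4. On other cells, apply 0.045% peroxide for three minutes, wash for one, and give DTT for two. If a single mutant loses more than wild type and fails to recover, you have a side reaction.
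5. Take the effect size from the reagent that perturbs the controls least. Peroxide is fine if both singles resemble wild type.

For each construct, let R be blocker-sensitive current after treatment divided by that before. Assuming independent effects, R_expected = R_single1 × R_single2 / R_wildtype, and inhibition from linking is 1 − R_double / R_expected. This is approximate because linking and side oxidation compete for the same thiol, so check a large correction against the other reagent.

Report a change in whole-cell current, since inhibition per channel also depends on the fractions linked before and after treatment. Copper might catalyze a disulfide or bridge the thiols itself, and DTT would undo either. The copper conditions come from just one pair, so let your controls confirm them at your site.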